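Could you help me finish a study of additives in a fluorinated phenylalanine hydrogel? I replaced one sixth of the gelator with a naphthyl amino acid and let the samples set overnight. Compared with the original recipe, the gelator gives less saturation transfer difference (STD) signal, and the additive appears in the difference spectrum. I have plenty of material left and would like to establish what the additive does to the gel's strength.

Find out how much of each component is solid before interpreting the STD. Make an additive-free control at the reduced gelator concentration, since your substitution also diluted it. After intensities stop changing, quantify fully relaxed proton spectra against a coaxial standard and calculate solid fraction as 1 − visible/total concentration. Then look for the additive in wet gels by carbon-13 cross-polarisation magic angle spinning (CP/MAS).

This matters because the tempting explanation, displacement, assumes a fixed supply of sites. Fibres can instead accommodate a bulky newcomer that continues to exchange, and gelator STD may fall whichever way strength moves.

Broad additive CP/MAS peaks, together with its STD, would support co-assembly. If more gelator is solid too, a stiffer gel is plausible. Sharp peaks matching the pure additive, plus new diffraction reflections, would indicate separate crystals. Weak additive STD without CP/MAS peaks would suggest surface contact, while extra dissolved gelator would predict softening.

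Finish with rheology, because incorporation does not guarantee reinforcement. A modulus change of around 10% could be noise.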